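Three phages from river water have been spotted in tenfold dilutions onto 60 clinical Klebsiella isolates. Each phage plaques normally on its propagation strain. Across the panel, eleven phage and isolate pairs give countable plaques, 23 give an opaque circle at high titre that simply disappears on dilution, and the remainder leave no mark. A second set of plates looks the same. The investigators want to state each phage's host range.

A plaque appears only if successive infections spread far enough through agar before the lawn matures. A phage that adsorbs slowly or releases few progeny can lose that race while still replicating. A concentrated drop then thins the lawn, but single particles leave no trace.

Lysis from without, abortive infection, depolymerases and bacteriocins can produce the same circle without any progeny. Repeating the plates merely repeats the ambiguity. Scoring all 23 pairs as negative therefore risks losing hosts, while accepting them all risks inflating the range.

The explanations differ in one measurable respect, which is that only productive infection makes more phage. The procedure follows from this.

1. Record pairs as plaques, zone only or no effect. Calculate efficiency of plating only from countable plaques.
2. For each zone-only pair, infect exponential-phase broth at about 0.1 phage per cell and measure the starting titre. This dose limits lysis from without and lets progeny stand out.
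3. Shake for 24 hours at 37 °C. Include phage in cell-free medium, phage with its propagation strain, and the isolate alone to reveal resident phages.
4. Remove the cells and titrate on the propagation strain, where progeny can form plaques.
5. Calculate log10(final titre / starting titre) in at least two independent experiments, each in duplicate. Accept reproducible rises exceeding titration error and any cell-free change. Repeat borderline cases.
6. Report "amplified in broth without forming plaques" or "no amplification detected under these conditions". Add the former to the host range, naming the assay.

Most pairs may show no rise, yet a missed host can amplify phage a thousandfold. Evidence on how often this happens is thin, so only testing will give this panel's rate. Until then, the 23 pairs are undetermined. Whether a phage also suppresses growth requires separate killing curves.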